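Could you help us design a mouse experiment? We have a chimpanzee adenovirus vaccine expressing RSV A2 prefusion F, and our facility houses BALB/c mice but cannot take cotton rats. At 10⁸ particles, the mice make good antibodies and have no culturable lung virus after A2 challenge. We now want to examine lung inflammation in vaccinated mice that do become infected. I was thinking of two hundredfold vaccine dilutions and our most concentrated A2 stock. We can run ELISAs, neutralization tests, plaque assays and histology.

I would leave the concentrated stock in the freezer. With potent F vectors, matched challenge can split animals into protected responders and infected nonresponders, while extra virus tends to add inflammation. In cotton rats, the solution is subgroup B challenge combined with barely seroconverting doses, around 2×10⁵ to 6×10⁵ particles for Ad26. That range is not established for your vector or species, so recalibrate it.

1. Confirm that RSV B Wash 18537 replicates measurably in your unvaccinated mice at an ordinary inoculum, since mice are less permissive.

2. Bracket the seroconversion threshold, then use two- to threefold dilutions to find where about three quarters develop binding or neutralizing antibodies.

3. Challenge that pilot with the B strain at week seven and collect lungs five days later.

4. Divide your target number by the proportion both seropositive and infected, and add spares and a protective-dose arm.

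5. Compare seropositive infected, seronegative infected and protected mice separately with mock, prior-infection and formalin-inactivated vaccine controls.

Interpret the results only if the inactivated vaccine significantly worsens alveolitis. Favorable mouse findings cannot establish infant safety.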